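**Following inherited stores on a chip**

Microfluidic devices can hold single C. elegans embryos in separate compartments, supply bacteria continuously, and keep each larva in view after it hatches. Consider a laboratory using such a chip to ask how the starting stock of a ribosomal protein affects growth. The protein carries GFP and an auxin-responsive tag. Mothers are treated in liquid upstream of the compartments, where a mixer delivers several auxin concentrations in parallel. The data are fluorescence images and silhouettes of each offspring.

A mixer makes dose easy to vary, but the decisive choice is made earlier, when the strain is built. Auxin removes a tagged protein only where TIR1 is present, and germline promoters differ in their effect on offspring. Under gld-1p, hatchlings may show no loss even at 1 mM, so every channel could return the same answer. Under sun-1p, which is active in germline and early embryo, a moderate dose gives a small but useful reduction. The cause of this difference is unresolved, and it is documented for only one protein, so each new target needs a fluorescence check.

1. Build a strain homozygous for the tagged gene and sun-1p::TIR1.
2. Grow mothers without auxin to L4, then supply 250 µM IAA for 24 hours at 25°C. Reserve an untreated channel for the same strain, because ribosomal tags slightly reduce body size.
3. Load 1.5- to 2-fold embryos into separate compartments perfused with abundant food and no auxin. Acquire images every 10 minutes.
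4. At hatching, subtract background from total fluorescence, divide by body area, and normalize to the untreated group. Aim for 85-90% of the control value.
5. Only now use the mixer to refine the dose. The starting concentration comes from plate culture and may need adjusting in liquid. If high doses have no effect despite confirmed delivery, reconsider the driver.
6. Straighten each silhouette and calculate volume V assuming rotational symmetry. Apply a three-point median filter, and estimate d(ln V)/dt by robust regression from about 2.5 to 6 hours after hatching.
7. Verify that dimmer larvae tend to grow more slowly, expecting considerable scatter, and that fluorescence and growth recover together.

Recovery is largely complete during L1, so size on leaving the chip is a poor substitute for early growth rate. The design tests the consequence of hatching with less protein and cannot separate lower maternal loading from degradation in the embryo.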